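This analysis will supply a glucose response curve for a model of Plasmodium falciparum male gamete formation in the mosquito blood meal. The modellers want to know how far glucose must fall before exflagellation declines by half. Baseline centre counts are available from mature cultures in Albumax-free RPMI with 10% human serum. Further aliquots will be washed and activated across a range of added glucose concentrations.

Exflagellation counts reflect two contributions from serum: glucose, and an unidentified component that apparently makes the response reproducible. At 10%, serum alone supplies saturating glucose and flattens the curve. With no serum, even the upper plateau becomes erratic, making the fitted midpoint untrustworthy.

All titration washes and activation media will therefore contain 0.1% human serum. Because support for this level comes from one strain, we will first titrate our serum in three independent cultures, requiring control-level counts with glucose and none without.

Background glucose will be estimated as serum fraction × serum glucose + culture glucose × rⁿ, where r is the fraction of medium remaining after each of n washes. Assuming 5 mM in serum, 11.1 mM in culture and three washes leaving 5% each, this gives about 6.4 µM, well below the expected midpoint near 100 µM.

With serum fixed, we will add 0 to 0.1 g/L glucose, normalise 20-minute counts to same-culture controls containing glucose and 10% serum, and fit a four-parameter curve. The modellers will receive its midpoint and uncertainty, labelled as describing exflagellation in vitro without establishing fertility.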